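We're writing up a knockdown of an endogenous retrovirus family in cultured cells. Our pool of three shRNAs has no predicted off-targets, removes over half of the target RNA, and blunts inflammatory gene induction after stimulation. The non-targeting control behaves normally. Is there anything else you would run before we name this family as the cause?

Measure about five other retroviral families expressed in your cells, including ones with no resemblance to your hairpins. They could fall despite clean predictions, perhaps because weaker interferon or NF-κB signaling leaves their promoters less active. Evidence for this is limited, so let your cells decide. Run family-specific RT-qPCR with no-reverse-transcriptase controls, testing each hairpin individually before and after stimulation. Express what remains as 2^(−ΔΔCt). If additional families decline, attribute the phenotype to reduced expression of several families after targeting one. Claim specificity only against families whose confidence intervals exclude a meaningful loss.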